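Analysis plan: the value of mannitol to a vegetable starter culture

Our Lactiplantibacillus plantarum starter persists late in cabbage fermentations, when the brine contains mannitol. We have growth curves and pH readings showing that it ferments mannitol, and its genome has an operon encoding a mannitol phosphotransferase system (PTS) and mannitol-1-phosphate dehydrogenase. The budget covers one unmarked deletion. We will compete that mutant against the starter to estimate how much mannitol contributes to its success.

We will delete the dehydrogenase gene, mtlD, in frame, once a genome search shows that it has no likely substitute. The rule is to remove the first irreplaceable, pathway-specific enzyme after uptake, and this choice matters more than any later calculation. PTS transporters overlap in specificity, so a transporter mutant might keep feeding its intact enzymes through another system. It could then tie with the starter even if mannitol were valuable.

An enzyme block can err the other way, because trapped sugar phosphate may inhibit growth. Neither behavior is established for our isolate, so we will test for both.

1. We will inoculate washed mutant and parent cells into defined medium with mannitol as the only carbohydrate, alongside controls without it. Readings will continue for 72 hours, since slow use can take two days to show.
2. We will grow each strain in broth with and without mannitol and calculate R as the area under the growth curve with mannitol divided by the area without. Judged against replicate variation, a mutant R above one suggests continued use, especially with extra acidification. An R near one suggests a clean block, and a lower R indicates inhibition.
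3. If the mutant is inhibited, we will titrate mannitol to seek a level that helps the parent and leaves the mutant unharmed.
4. We will require normal growth on glucose and restored mannitol use when mtlD is supplied again.
5. We will compete the strains with and without mannitol, providing another carbon source that both can use. The competitive index is the final mutant-to-parent ratio divided by the starting ratio, and it should be near one without mannitol.

We will attribute a mannitol-dependent disadvantage to nutrition only if the mutant is uninhibited at that concentration. Otherwise, we will report it as lost nutrition and mannitol sensitivity combined.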